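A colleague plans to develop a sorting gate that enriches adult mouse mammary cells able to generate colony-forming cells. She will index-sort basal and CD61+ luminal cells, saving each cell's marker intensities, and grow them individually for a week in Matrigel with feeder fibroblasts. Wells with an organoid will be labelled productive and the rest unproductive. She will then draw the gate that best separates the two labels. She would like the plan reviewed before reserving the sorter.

The gate can only be as good as the labels, and these will be wrong more often in one lineage. About half the luminal wells containing colony-forming cells (CFCs) show no organoid, whereas few basal ones are missed. Basal markers will therefore seem to predict productivity, although both lineages yield CFCs at similar frequencies. The gate could discard many of the cells she wants. Sorting more cells would not remove this bias.

I recommend a pilot covering both lineages, with well identities preserved throughout.

1. She should record the visible structures at day 7 as intended.
2. She should harvest each pilot well, whatever its appearance, using dispase at 5 mg/ml and 37°C for 60–90 minutes. Trypsin/EDTA at 0.25% for 3–4 minutes and pipetting complete the dissociation.
3. Each suspension should go into a separate adherent culture with irradiated fibroblasts, using mammary colony medium with serum, EGF and 10 µM Y-27632, under 5% oxygen.
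4. Colonies should be counted after 6–7 days and linked to the index data. Single-colony wells need a flag, as they could reflect a founder that did not divide.
5. Within each lineage, she should count the wells labelled unproductive that gave colonies, and see whether relabelling them changes the comparison.

The frequency for any candidate gate is then the colony-yielding wells within it divided by all assayed wells within it. Dilution-corrected output per positive clone should be shown separately, with its median and distribution. Basal clones typically contain about seven times as many CFCs, so a gate chosen for total yield answers a different question.

The finished gate will select cells that yield CFCs after culture. Calling it a stem cell gate would require transplantation.

She can keep the visual labels if they closely match replating in both lineages. Otherwise, as I expect, she should replate all indexed wells and draw the gate from those results.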